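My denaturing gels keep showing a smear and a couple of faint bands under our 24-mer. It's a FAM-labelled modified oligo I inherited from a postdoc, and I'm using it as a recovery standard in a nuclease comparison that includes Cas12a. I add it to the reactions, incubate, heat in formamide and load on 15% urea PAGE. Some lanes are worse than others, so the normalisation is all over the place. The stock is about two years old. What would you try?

I'd add the standard after stopping the reactions, because the likeliest explanation is that your nucleases are digesting it. Activated Cas12a cuts single-stranded DNA indiscriminately, and "modified" doesn't necessarily mean resistant. Even full phosphorothioate or 2'-O-methyl modification may only slow LbCas12a, and protected ends leave the middle exposed. Different enzymes would take different amounts, which fits your uneven lanes. Put the oligo in a master mix of formamide stop solution, with EDTA in excess over the magnesium (about 20 mM final for 10 mM magnesium), and add the same volume to every tube. If you do a cleanup, spike it in after quenching with EDTA but before purification, so it still reports recovery.

One gel should settle it. Run untreated stock, oligo incubated in buffer alone, oligo incubated in your worst reaction, and oligo added to that reaction after stopping. If only the active reaction smears, you have your answer. Damage that appears in buffer alone points to contaminating nuclease, so replace the buffer and water. Bands in the untreated stock mean degradation or leftover synthesis products, although those should make up the same fraction of every lane. In that case, reorder it HPLC purified and freeze aliquots in TE, away from light.

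If the stock is clean but the oligo added after stopping still smears, look at salt, bound protein or incomplete denaturation. Load less, flush the urea from the wells, pre-run until the gel is warm, and heat samples at 95 °C for five minutes in at least an equal volume of formamide. Proteinase K treatment helps if material hangs in the wells.

Try to find the postdoc's order sheet, or ask the supplier using the number on the tube, so you know which modifications it carries and where. If the standard must be present during incubation, a short oligo with locked nucleic acid (LNA) at every position is a good candidate for LbCas12a, since partial substitution still allows cutting. Protection may differ between labs and enzymes, so check on a gel that it survives a full incubation with every nuclease in your panel. I wouldn't rely on the existing normalised values, since losing standard inflates them.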